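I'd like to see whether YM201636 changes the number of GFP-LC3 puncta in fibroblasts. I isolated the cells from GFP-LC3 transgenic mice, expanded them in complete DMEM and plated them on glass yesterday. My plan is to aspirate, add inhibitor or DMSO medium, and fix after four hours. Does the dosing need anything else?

Your reporter comes from the mouse's own genome, so these fibroblasts have never met a transfection reagent. Residue from such reagents can precipitate YM201636, which is why freshly transfected cultures get at least three washes in complete medium first. Your cells have no such residue to remove.

Go ahead with the single exchange. Dilute the inhibitor in warm, fresh medium, match the DMSO concentration in the controls, and time the four hours from addition. Then fix both groups alike and compare puncta per cell using identical imaging settings across independent preparations.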